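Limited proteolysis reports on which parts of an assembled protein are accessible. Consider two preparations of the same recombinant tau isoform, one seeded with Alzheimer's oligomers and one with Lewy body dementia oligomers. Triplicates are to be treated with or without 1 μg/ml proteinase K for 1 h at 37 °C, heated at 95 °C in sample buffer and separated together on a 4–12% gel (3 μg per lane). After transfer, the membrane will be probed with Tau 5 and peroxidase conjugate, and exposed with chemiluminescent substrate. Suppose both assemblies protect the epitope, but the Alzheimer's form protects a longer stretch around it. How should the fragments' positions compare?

I'll only see fragments retaining the central Tau 5 epitope. Once heating in SDS dissociates the assemblies, their migration should mainly reflect length.

Could digestion erase the difference? Assuming 3 μg occupies 10–20 μl, I estimate roughly 3–7 μM tau against 35 nM proteinase K, or 100–200 substrates per enzyme. Ten cuts per tau within an hour would require only about 0.3–0.6 cuts per enzyme per second. That seems achievable for exposed chain, while packed regions should be cut far more slowly and survive.

Could exposure mislead me? A fragment representing a tenth of the load is 300 ng, enough to saturate chemiluminescence, while one at a few nanograms might vanish in a short exposure. That can alter the apparent band count, but both preparations share a membrane, and exposure doesn't move band centres. An extra 20–50 residues adds roughly 2–5 kDa, normally resolvable for fragments around 10–25 kDa. Hiding that would take obvious blooming, which a shorter exposure would remove.

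I therefore expect the Alzheimer's fragments to run higher on the blot, at greater apparent molecular weight, than the Lewy body dementia fragments, with both below undigested full-length tau.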